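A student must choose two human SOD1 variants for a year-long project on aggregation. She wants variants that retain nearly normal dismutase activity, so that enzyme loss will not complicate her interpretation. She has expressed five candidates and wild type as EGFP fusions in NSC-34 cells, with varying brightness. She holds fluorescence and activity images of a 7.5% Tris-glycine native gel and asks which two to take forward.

**1. Can she choose from these images?**

She cannot do so reliably. Under these conditions, SOD1-EGFP and endogenous mouse SOD1 migrate too closely to be measured separately. Only the fusion fluoresces, but both enzymes clear the stain, so host activity gets credited to the candidate. Faint or impaired candidates should gain most. If spillover equaled a variant's own activity, its estimate would roughly double, and she might spend a year on a defective enzyme.

**2. What experiment would support the choice?**

Above all, she should replace EGFP with tdTomato, whose fusion resolves well enough for densitometry. Her EGFP constructs remain useful for imaging aggregates and for denaturing immunoblots.

She transfects wild type, the candidates, and inactive G85R as tdTomato fusions, leaving one well untransfected. About 48 hours later, she lyses in cold 100 mM Tris, pH 7.5, with 0.1% Triton X-100 and protease inhibitors, and clears the lysates. She runs them natively through a 4.5% stack and 7.5% resolving gel, both pH 8.8, at 4°C, using 60 V for 30 minutes and 125 V for 2.5 hours. She then scans fluorescence, stains that gel with NBT/riboflavin, and aligns the images.

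**3. How does she turn the new gel into a shortlist?**

She first verifies separation, because the tag recommendation rests on qualitative evidence from one cell line and gel system. Clearing at fusion positions in either negative control calls for a different gel percentage or run length. A dilution series must also show that both signals are linear at her loading.

Next she identifies monomers, dimers, and oligomers. Using the same species throughout and omitting the host band, she divides background-subtracted clearing by fluorescence, then by the wild-type ratio on that gel. Candidates near one make the shortlist, with dimer fractions listed separately. These scores describe activity per soluble fusion and depend on copper loading, so they do not establish normal intrinsic catalysis.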